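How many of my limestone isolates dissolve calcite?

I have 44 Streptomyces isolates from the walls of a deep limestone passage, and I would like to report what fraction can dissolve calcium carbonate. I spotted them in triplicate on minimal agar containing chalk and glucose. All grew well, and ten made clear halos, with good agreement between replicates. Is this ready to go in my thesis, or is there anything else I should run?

Retest them without glucose first. On minimal medium, glucose can suppress clearing by cave Streptomyces, so you may have missed most of your dissolvers. Adding it seems sensible because organic acids dissolve carbonate, and it does help on dilute nutrient agar, but its effect can reverse with the base. Healthy growth and matching replicates do not exclude this.

1. Prepare your primary medium with, per litre, 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. Add no sugar.
2. Prepare the same medium with 5 g/l glucose, because a few isolates may need it. These two plates matter most.
3. If you have room, include 1:100 nutrient agar with 2.5 g/l CaCO₃, with and without 2 g/l glucose. The sugar-free nutrient agar is the first to drop.
4. Spot all 44 isolates on every medium and incubate for four weeks at 28°C beside uninoculated plates. Record growth and clearing separately.
5. Report the fraction positive on each medium and on at least one, giving the latter as a lower bound. State your nitrogen source, since growth on ammonium salts can itself acidify agar.
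6. Count the isolates that clear only without glucose and those that clear only with it. The balance shows which way sugar acts in your collection.

That last check matters because the evidence for suppression is narrow and its cause is unknown. There is no correction factor that you could apply to your present count.

In the thesis, describe any remaining negatives as showing no detectable dissolution on the named media. The positives have a laboratory capacity, which does not establish that they dissolve the passage walls.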